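A treatment that removes nearly all of an activity can leave enough to matter, especially when its effects build up over time. Soil irradiated for bacterial growth experiments illustrates this. A handful of resistant cells may escape both the radiation and the initial sterility check, multiply once water is added, and be counted as the experimental strain. A negative check shows only that the remainder was below that check's detection limit.

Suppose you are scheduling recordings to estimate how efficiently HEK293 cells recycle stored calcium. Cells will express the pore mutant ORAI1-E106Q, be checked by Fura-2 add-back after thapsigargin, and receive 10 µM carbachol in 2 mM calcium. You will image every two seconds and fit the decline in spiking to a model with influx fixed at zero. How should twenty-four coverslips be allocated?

Here too, "undetected" is about to become "none", although a small contribution can add up throughout a run. The mutant takes the place of irradiation, and the add-back that of the sterility check. Calcium does not breed, but stores can collect it continuously. The fit would credit imported calcium to recycling and overestimate efficiency, however many replicates you ran.

Pore mutants can flatten add-back while oscillations continue, probably on undetectably small influx. E106Q's near-complete effect in HSG salivary cells does not carry over to HEK293, so spend some coverslips on a true zero.

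1. Allocate six each to control cells, mutant cells, mutant cells with 5 µM Gd3+, and ORAI triple knockouts.
2. Run all four groups in each session, scoring response types and spike frequency per coverslip.
3. If Gd3+ curtails the mutant's spiking, fit the zero-influx model only to the blocked and knockout groups.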